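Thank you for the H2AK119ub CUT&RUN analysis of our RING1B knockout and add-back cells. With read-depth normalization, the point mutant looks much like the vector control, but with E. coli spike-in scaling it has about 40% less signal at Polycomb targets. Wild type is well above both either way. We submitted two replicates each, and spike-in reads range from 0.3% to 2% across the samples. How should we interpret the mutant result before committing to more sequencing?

Treat the mutant as impaired, with the drop below vector still unproven. That drop is plausible, since RING1A may compensate in vector cells until added RING1B, active or not, displaces it from PRC1, and depth normalization would hide a global loss. However, a nearly sevenfold spike-in range could easily produce a 40% difference with two replicates.

Check the individual spike-in fractions first. A real global loss predicts both mutants above both vectors, with wild type lowest. If replicates differ as much as genotypes, suspect cell input or spike-in handling, particularly if the E. coli DNA was enzyme carryover.

Before sequencing more, run quantitative H2AK119ub westerns against H3 on three independent histone preparations, including RING1B I53A/D56K as an inactive control, and blot lysates for RING1A and RING1B. If that control expresses and assembles normally, use it as zero, since a mutant at or below vector could still be partly active. If you still need locus-specific evidence, use three or four replicates with a fixed proportion of Drosophila cells added before bead binding.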